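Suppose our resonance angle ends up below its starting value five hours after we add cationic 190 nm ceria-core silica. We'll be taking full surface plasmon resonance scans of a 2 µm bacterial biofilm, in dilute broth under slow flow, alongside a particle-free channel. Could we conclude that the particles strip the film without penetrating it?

You would be inferring two separate things from one net change. A falling total shows only that the downward contribution is larger, and leaves room for a substantial upward one.

Here the upward contribution is particles reaching the lowest 300–400 nm, and the downward one is probably loosening of a film that remains attached. The angle can drop for about eight hours with either penetrating or excluded particles, so both halves of your conclusion could be wrong.

At five hours, judge penetration by the reflectivity at the plasmon minimum. Fit the unrescaled dips, calculate the change since injection, and subtract your control channel. A sustained rise beyond replicate scatter points to penetration. Losing the faint waveguide feature would settle nothing either way. Since restructuring can also raise the minimum, locate the particles by confocal imaging, and if possible follow other films for 24–48 hours to see whether the angle passes baseline.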